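Low diversity in a strictly filtered set of genomes is easily mistaken for real uniformity. Variable positions are the ones most likely to go unread in somebody, so keeping only positions read in nearly everyone deletes much of the variation being estimated.

Plant biologists risk a similar loss when tracing pathogen proteins into a leaf's uptake compartments. Most of the recoverable signal lies in a medium-speed centrifuge pellet that is tempting to discard, probably because the coat used to capture vesicles persists on larger compartments. Both procedures reject a portion unusually rich in the target.

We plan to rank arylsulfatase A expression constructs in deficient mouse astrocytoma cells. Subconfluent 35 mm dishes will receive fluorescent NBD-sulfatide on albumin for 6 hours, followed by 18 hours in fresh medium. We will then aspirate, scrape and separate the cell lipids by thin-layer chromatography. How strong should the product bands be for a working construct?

Aspiration divides the sample by location. If products and substrate occupy different places, the retained part misrepresents the reaction. Here the medium corresponds to the rejected positions and the unwanted pellet, because these cells export most of their labelled products. Expect faint bands, and a risk of rejecting useful constructs. Unlike filtered sequence data, aspirated medium cannot be restored later.

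Albumin weakens the signal further. In this line, the cationic transfection reagent FuGENE HD delivers three to four times as much sulfatide, probably by complexing the anionic lipid as it does DNA. Use it for loading, and measure turnover in the medium.

1. For each dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol and mix with 1.5 µL FuGENE HD.
2. Add to phenol red-free medium for 6 hours at 37 °C, wash, and chase for 18 hours.
3. Pass the chase medium over conditioned C18, wash with 4 mM HCl, and elute with chloroform/methanol (1:1).
4. Dry, redissolve and chromatograph beside standards, ranking constructs by released products.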